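Two substances that move at the same speed are recorded as one, usually under the name the analyst expected. When nicks in DNA are labelled with fluorescent nucleotides, unused nucleotide runs well clear on a gel, and the separation looks complete. However, impurities in the dye stock can travel with the DNA and exaggerate its labelling. A reaction without DNA exposes them.

Seeing some leftover label in one place never proves that all of it is there, as the following case shows.

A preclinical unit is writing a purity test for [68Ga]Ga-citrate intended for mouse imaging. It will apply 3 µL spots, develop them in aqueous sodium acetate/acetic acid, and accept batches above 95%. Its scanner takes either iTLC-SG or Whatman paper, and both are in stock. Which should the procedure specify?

Here the leftover label is free gallium, and the citrate peak corresponds to the DNA band. Paper gives a reassuringly distant gallium peak at Rf 0.2, but can also give a second at 0.95, beneath the product. Failing batches could then be accepted. Whereas the dye impurities can be removed before loading, free gallium is the very thing being measured, so the separation itself must change.

Specify iTLC-SG, with 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Expect free gallium at 0.1 and product at 0.9, and divide the scan near 0.5. Because findings are not uniform across laboratories, first verify that generator eluate leaves nothing above that line. Include a second iTLC-SG strip in acid-citrate-dextrose solution A, where only colloid remains at the origin.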